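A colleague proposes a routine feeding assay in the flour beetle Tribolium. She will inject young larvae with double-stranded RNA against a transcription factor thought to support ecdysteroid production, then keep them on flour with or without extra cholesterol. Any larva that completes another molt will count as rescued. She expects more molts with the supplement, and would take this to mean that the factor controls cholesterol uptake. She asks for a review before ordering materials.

Counts of this kind arise whenever an animal makes enough hormone to molt once, which can fall well short of recovery. In Drosophila with broad RNAi weakening of the ecdysone pathway, cholesterol moves most larvae to a small second instar, and some get there unsupplemented. Ecdysone takes them efficiently to the third. Residual pathway activity probably explains the sterol response, but whatever its cause, that response does not locate the defect.

This is known in flies, and it is grounds for checking the beetle assay before trusting a single molt. I recommend adding a hormone-treated group, with a dose and route first shown to work in her knockdown. She should follow replicate groups through successive molts, recording size, and include control-injected larvae to define normal progress. At a later stage that hormone treatment supports, she should compare the gain from cholesterol with the gain from hormone, each measured over vehicle.

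I would approve the plan with these changes, and reserve the suggestion of a supply defect for cholesterol-fed beetles that develop normally.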